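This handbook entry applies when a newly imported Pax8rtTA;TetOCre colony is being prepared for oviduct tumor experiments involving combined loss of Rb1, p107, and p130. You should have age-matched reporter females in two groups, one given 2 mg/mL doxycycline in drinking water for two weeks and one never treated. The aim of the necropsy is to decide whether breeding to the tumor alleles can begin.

Passing the line on a clean untreated oviduct would overlook doxycycline-independent recombination in thymic epithelium.

1. Sample wherever the mutation could do damage, alongside Pax8-expressing organs. Include thymus, because RB family loss there can cause overgrowth that fatally restricts breathing.
2. Always take never-treated thymus, since it distinguishes leak from induced activity.
3. Count labeled cells as a fraction of keratin-positive cells in sections, because thymocytes swamp whole-organ measurements. Reports are sparse, so measure this locally.
4. If labeling appears, pilot the tumor genotype on and off doxycycline, because reporters cannot reveal consequences.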